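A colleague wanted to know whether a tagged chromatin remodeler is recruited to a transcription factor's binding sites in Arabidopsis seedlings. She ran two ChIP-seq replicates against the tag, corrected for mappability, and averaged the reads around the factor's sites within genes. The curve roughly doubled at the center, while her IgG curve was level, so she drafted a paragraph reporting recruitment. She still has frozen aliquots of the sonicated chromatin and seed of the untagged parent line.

Sequence input from those aliquots, and test whether ChIP reads per input read are higher at the factor's sites than at unbound ones. Some sites release extra DNA before any antibody is added, probably because open chromatin is more easily sheared and recovered. That alone can double or triple coverage. Mappability correction leaves this bias intact, and IgG libraries can be too sparse to show it.

1. Sequence the input about as deeply as the ChIP. Process both identically, deduplicating each replicate before pooling and counting each read once, at its midpoint.
2. Give each site an unbound partner in the same transcript, equally far from a corresponding landmark, such as a splice site.
3. Sum reads across sites in each bin to get ChIP and input counts at test sites (Ct, It) and controls (Cc, Ic). Widen the bins if input is thin, and plot all four curves.
4. Plot Ct/It and Cc/Ic, and calculate R = (Ct/It)/(Cc/Ic). Library sizes cancel.
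5. Run Fisher's exact test on [[Ct, It], [Cc, Ic]] per bin. For a local peak, likewise compare the center with two flanks of the same combined width.
6. Shuffle test and control labels, keeping each site's ChIP and input together, until the fraction of bins with P < 0.01 settles. Tighten the cutoff if it clearly exceeds 1%.
7. Check that a known target of the remodeler, if there is one, stays enriched.

If R is near one, her paragraph should report no detectable enrichment beyond input. If it is higher, she should check whether an input dip is responsible. Even without a dip, active promoters and heavily transcribed genes can exceed input when the target is absent. Before claiming recruitment, she needs to see the enrichment vanish with the same antibody in untagged seedlings, or confirm binding with an independent assay.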